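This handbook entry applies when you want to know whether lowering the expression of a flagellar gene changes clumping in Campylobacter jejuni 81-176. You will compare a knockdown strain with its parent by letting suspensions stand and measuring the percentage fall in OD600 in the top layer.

1. Default to Mueller-Hinton broth with 0.002% Tween-20, read at about 24 hours, because this reproducibly reveals the partial flagellar defect of NCTC 11168 lacking cjridA. Plain broth, PBS and 48-hour readings may miss that defect, though this is not firmly shown.

2. Include the parent, which should settle, and an aflagellate control, which should not.

3. Compare all three media at about 2, 6, 24 and 48 hours in separate tubes, since the recipe is unvalidated for knockdowns.

4. Use the clearest condition, preferring plain media. If none shows a gap, check motility and microscopy.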